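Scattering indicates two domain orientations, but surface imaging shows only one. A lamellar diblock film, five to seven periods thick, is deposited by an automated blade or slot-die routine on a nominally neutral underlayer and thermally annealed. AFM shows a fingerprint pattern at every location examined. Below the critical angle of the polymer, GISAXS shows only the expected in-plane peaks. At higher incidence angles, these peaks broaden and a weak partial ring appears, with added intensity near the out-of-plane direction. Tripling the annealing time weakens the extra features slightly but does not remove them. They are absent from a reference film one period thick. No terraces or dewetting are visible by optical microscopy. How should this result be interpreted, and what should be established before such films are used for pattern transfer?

The lamellae are most likely perpendicular at the surface, with tilted or parallel grains buried beneath. AFM and subcritical GISAXS probe only about the top 10 nm, whereas higher angles sample the whole film. Slow improvement suggests trapped grains, although a slightly preferential underlayer could also contribute and still orient a film one period thick.

Before transfer, establish whether domains run continuously to the substrate, using cross-sectional SEM or TEM, or stepwise etching with AFM. Parallel layers at the base call for retuning the underlayer. Misoriented interior grains call for hotter or solvent annealing, or a thinner film.

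If the routine makes several passes, compare one coat of equal thickness. In PS-b-PMMA, successive blade coats can apparently order separately, leaving crisscrossed perpendicular lamellae. That alone would not explain the ring, but could block transfer.

Then etch a test piece and inspect the substrate, since even weak scattering can represent enough defects to block lines. The safest fallback is the one-period film with a hard mask.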